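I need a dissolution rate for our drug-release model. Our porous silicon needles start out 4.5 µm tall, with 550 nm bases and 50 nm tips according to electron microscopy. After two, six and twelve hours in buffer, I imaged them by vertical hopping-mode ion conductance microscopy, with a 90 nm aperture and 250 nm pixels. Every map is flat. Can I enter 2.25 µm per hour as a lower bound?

Those maps cannot support that bound. Your starting walls are only about 3° from vertical, so even undissolved needles may leave the current above setpoint until the pipette approaches the substrate.

Repeat the series, including an unsoaked chip, with pipette and hopping axis about 33° above the surface and hops exceeding 4.5 µm/sin 33°, roughly 8.3 µm. Convert to substrate coordinates, then fit height against time. Detection limits are poorly established, so first confirm that fresh needles register at full height and remain undamaged under electron microscopy.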